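When does a stronger treatment deliver less? Gourd seeds soaked with bacteria carrying a gene-silencing vector respond best to a fairly thin suspension. At the higher density used for leaves, far fewer seedlings are silenced, possibly because they are stressed by the load.

Likewise, ultrasound breaks bacteria open to give an extract that can make proteins, but excessive energy lowers its activity, perhaps by freeing interfering nucleic acids and debris. Both processes have an intermediate optimum, without necessarily sharing a mechanism.

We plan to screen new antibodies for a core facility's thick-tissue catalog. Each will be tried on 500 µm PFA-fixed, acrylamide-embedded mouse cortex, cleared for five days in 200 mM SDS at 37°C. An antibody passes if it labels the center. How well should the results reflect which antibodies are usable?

The parts correspond as follows.

| Case | Drive | Wanted result |
|---|---|---|
| Seeds | Bacterial density | Silencing |
| Extract | Ultrasound energy | Protein yield |
| Sections | Days in SDS | Deep labeling |

With only one heavy exposure, the screen may reject usable antibodies.

Labeling in these sections can peak within one to two days and recede by three, probably through epitope damage. Targets differ and laboratories disagree, so check each candidate after one, two and three days, using three animals. Stain for 18–24 hours and compare brightness and half-maximum depth under identical imaging. Then judge each antibody with a full three-day stain at its own best clearing time, however the tissue looks.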